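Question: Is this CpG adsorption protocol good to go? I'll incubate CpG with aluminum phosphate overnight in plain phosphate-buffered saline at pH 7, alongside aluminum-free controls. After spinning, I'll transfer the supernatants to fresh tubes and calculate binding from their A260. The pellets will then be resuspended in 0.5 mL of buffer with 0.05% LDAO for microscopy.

Best answer: Calculating uptake from what's left over goes wrong if something besides the adsorbent removes your solute, so your ingredient list made me pause. LDAO at that concentration can apparently precipitate CpG without clouding neutral saline, creating false binding to aluminum phosphate and draining the controls too. Labs report mixed results, so people incubating the two together should check recovery.

To do that, though, the detergent has to meet CpG before the liquid is sampled. Yours arrives after the supernatants are in other tubes, and cannot change their readings. Run it as written, blank against your saline, and take the bound fraction as 1 − (sample concentration/control concentration).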